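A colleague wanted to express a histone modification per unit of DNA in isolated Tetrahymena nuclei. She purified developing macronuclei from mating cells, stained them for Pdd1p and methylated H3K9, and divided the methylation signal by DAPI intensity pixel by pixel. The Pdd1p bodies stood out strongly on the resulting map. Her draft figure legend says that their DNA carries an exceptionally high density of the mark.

The denominator probably inflates this result. These bodies stain faintly with DAPI but strongly with anti-DNA antibody, suggesting concentrated DNA that the dye underreports. She should repeat the staining with a sequence-independent antibody against double-stranded DNA, verify that DNase removes its signal, and compare both normalizations within Pdd1p outlines. Fluorescence in situ hybridization for an eliminated repeat can confirm that DNA is present. Propidium iodide is no assured remedy, because the cause is unknown. The evidence is qualitative, so even the revised map should be described as relative staining.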